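On a treadmill, the divergence between similar strides stops climbing steeply within one stride for vertical force, but takes nearer two for sideways pressure position. I have been reading about how a single fitting window therefore takes in the plateau of one curve while cutting off the other's ascent.

My other reading was on peptide fragmentation. The standard collision energy serves many peptides, but can be about double the best value for those with surplus charge, probably because an unanchored proton helps them split. In both cases, the reading partly reflects how well a default fits the thing measured.

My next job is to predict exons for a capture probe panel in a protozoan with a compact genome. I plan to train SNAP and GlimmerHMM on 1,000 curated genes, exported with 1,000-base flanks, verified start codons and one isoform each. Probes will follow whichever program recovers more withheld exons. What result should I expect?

I also have dissimilar candidates and one default, so whichever is further from its own best setting will underperform. The two finders stand where the signals and peptides did, and the flank replaces the window or the energy. That tells me where to look, but not who loses. For that I need the particular, rather thinly supported fact that SNAP drops up to ten points of exon sensitivity and specificity as flanks grow from 250 to 1,000 bases, while GlimmerHMM stays flat or edges up. The cause is unknown. I expect a result tilted towards GlimmerHMM, and perhaps a panel lacking exons that SNAP could have found.

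Since the flank can be worth as much as the number of genes, I will tune it finder by finder. I will make exports at 250, 500 and 1,000 bases, train both programs on each, and choose by exon scores on separate tuning genes. Only each program's best model will face the final test set.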